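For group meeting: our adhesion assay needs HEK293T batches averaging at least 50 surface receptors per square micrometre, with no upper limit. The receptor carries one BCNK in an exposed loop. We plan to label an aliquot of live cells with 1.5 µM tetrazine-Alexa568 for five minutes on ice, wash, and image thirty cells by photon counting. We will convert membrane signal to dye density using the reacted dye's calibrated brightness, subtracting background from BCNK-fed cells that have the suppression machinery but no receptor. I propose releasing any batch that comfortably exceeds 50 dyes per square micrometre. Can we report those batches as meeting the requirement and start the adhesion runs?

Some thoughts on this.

The requirement is a minimum, so what matters is whether dye density could overstate receptor density. Five minutes on ice at 1.5 µM may leave some BCNK unreacted, and some of the strained alkyne may have lost reactivity during culture. Both effects undercount receptors, as do bleaching and local quenching. With one labelling site per receptor, they could cause a good batch to be rejected but would not pass a poor one.

Overcounting needs a source of dye other than surface receptor. BCNK can be incorporated at endogenous amber codons, residual free amino acid can react, and dye can stick to membranes. The background cells contain both BCNK and the suppression machinery, so they capture these contributions reasonably well. Alexa568 is charged and crosses intact membranes poorly, while ice suppresses endocytosis, making internal receptor an unlikely contributor. Products truncated at the amber codon carry no BCNK and add no signal. Tetrazine dyes can brighten on reaction, but the calibration already uses the reacted form.

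Membrane folds can raise the signal per projected area, and thirty cells give only an estimate of a variable population. These would matter most for a borderline batch. The proposed comfortable margin, together with labelling that probably falls short of completion, makes them small concerns, provided the cells are sampled without favouring bright ones. Labelling a separate aliquot also leaves the cells used for adhesion free of dye.

Yes, batches that comfortably exceed 50 dyes per square micrometre can be reported with good confidence as meeting the requirement, with the measured density stated as a lower estimate of receptor density. The adhesion runs can start as planned.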